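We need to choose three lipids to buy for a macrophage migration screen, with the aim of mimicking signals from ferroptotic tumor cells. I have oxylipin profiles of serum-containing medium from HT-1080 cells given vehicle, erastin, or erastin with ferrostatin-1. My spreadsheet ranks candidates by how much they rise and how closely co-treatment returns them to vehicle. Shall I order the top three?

Hold the order, because that ranking can reward the wrong lipids. Ferrostatin-1 can depress normal prostaglandin output and imitate rescue, while serum oxylipins can look elevated simply because dying cells stop consuming them.

Rerun the profiles with inhibitor-only wells and cell-free medium alongside. Keep lipids whose erastin concentration exceeds both vehicle and cell-free medium. Among those, buy the ones whose ratio of co-treatment to inhibitor alone is near one and clearly smaller than erastin over vehicle, judged by the interaction on log concentrations. Candidates with similar ratios remain unproven as ferroptosis signals.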